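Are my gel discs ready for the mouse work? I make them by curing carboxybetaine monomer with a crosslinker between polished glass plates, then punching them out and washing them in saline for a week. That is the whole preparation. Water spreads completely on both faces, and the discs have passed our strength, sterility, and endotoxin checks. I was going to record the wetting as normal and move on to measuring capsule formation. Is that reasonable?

Yes, go ahead. Total wetting would worry me if you had grown a zwitterionic brush from a moderately wettable gel. There it can signal a micrometre layer that has roughened the surface and may worsen fibrosis, and you would shorten the chains with free initiator. Your discs have no grafted layer, though. Their faces were shaped by polished glass, and the material is zwitterionic throughout, so water ought to spread. Record that as normal and run the implants with your usual controls, letting the histology tell you how much capsule forms.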